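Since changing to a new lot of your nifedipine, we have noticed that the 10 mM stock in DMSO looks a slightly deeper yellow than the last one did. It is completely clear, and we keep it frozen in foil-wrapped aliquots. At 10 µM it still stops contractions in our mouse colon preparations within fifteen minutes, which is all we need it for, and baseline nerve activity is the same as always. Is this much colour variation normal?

Yes, a slight difference in shade is unremarkable. Nifedipine is naturally yellow, and small differences in concentration or trace impurities can alter the tint. Your stock is clear, stops contractions on time and leaves baseline firing unchanged, so carry on using it.

Keep storing it as you do, make working dilutions fresh and shield the reservoir from light, since dilute solutions degrade quickly. If an aliquot ever changes colour in storage or takes noticeably longer to stop contractions, make a fresh stock, and send us the lot number if that does not fix it.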